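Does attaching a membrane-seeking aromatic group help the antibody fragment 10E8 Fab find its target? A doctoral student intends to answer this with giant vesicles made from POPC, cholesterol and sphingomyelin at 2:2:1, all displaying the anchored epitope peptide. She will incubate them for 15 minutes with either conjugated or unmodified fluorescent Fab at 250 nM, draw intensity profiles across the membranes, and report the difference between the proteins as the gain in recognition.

That difference would count lipid binding as improved recognition. On bare giant vesicles of this mixture, the aromatic group makes 10E8 Fab bind with no epitope present.

A camera records Fab regardless of what holds it at the membrane. As approximate bookkeeping:

Membrane intensity / background intensity = 1 + S + N.

Here S is epitope-dependent signal and N is epitope-independent signal. Unmodified Fab has negligible N, so for equally bright proteins:

Difference = S(conjugate) − S(unmodified) + N(conjugate).

The last term has to go. Omitting peptide sets S to zero and exposes it, which leads to these steps.

1. Image peptide-free vesicles with each protein at 250 nM for 15 minutes. If both ratios are about 1, keep the recipe.

2. If the conjugate binds, make vesicles with 1–5 mol% DSPE-PEG2000, a lipid carrying a polymer chain. Choose the smallest amount that lowers the conjugate to the unmodified Fab's background. In this mixture, 3 mol% removes N and leaves S detectable.

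3. Prepare coated vesicles with no peptide, intact epitope or a nonbinding alanine mutant, using one peptide per 250 lipids. Accept specificity only if signal is confined to the intact epitope.

4. Add a positive control of epitope-bearing POPC vesicles with 5 mol% PEG-lipid. Unmodified Fab binds these but misses its epitope in coated, cholesterol-rich vesicles, so a dark rim there does not show that it is inactive.

5. Before treating N as a vesicle artifact, image antigen-negative cells with each protein at 250 nM without washing. The conjugate stains antigen-negative HEK293T cells only at background at roughly a tenth of that dose with washing, which leaves these conditions unsettled. If it outshines unmodified Fab, PEG conceals real off-target binding. If it stays at background, bare vesicles exaggerate binding to those cells at that dose.

She should compare the proteins on coated vesicles and report the gain for that membrane, with the cell result beside it.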